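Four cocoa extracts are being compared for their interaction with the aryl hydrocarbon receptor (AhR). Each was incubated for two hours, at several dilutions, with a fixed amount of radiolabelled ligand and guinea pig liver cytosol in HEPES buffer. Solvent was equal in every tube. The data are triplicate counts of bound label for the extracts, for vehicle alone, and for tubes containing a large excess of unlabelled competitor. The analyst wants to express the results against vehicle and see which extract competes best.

Normalize to the vehicle tubes as planned, after subtracting nonspecific binding. The calculation follows from what contributes to each count.

Bound label sits either on the receptor or on other material. Excess competitor displaces the receptor's share and leaves the nonspecific count, N. Vehicle tubes give the total, T, so specific binding is T − N. An extract that leaves a fraction f of that binding gives a count X = N + f(T − N). Rearranging gives f = (X − N)/(T − N).

This reasoning needs a vehicle condition that leaves the receptor largely undisturbed. That can fail when living cells are dosed in fresh DMEM, which activates AhR strongly by itself while fetal bovine serum suppresses the effect erratically. Short cell exposures are then better done in phosphate-buffered saline or pure adult human serum. These tubes, however, hold cytosol in a simple buffer. No culture medium is present, so there is nothing to replace.

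Plot f against log concentration, fit competition curves, and compare the concentrations at which f is 0.5, with their uncertainties. The lowest marks the best competitor, although binding alone does not distinguish agonists from antagonists.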